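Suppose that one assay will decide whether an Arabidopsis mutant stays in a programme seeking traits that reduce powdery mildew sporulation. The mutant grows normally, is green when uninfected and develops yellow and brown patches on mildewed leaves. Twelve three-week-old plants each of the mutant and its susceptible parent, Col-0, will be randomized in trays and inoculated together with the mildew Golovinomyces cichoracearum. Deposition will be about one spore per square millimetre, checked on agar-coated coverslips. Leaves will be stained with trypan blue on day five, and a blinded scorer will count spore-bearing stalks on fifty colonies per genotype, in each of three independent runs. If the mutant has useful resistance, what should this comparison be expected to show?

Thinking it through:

Uneven inoculation or poor plant health could produce a false difference, but the mutant grows normally, positions are randomized and deposition is checked. Sampling also looks adequate. Colonies on one plant are not independent, yet fifty per genotype, scored blind in three runs, should reveal a large reduction in stalks. Trypan blue stains dead plant cells as well as fungus, but upright stalks are distinctive enough to count.

The yellow and brown patches matter more. They appear only with infection, which suggests that any resistance works through induced yellowing and death of leaf tissue after the fungus has established itself. Powdery mildew needs living cells, so this could sharply reduce sporulation, but only once the response has begun. Counting stalks on young, isolated colonies is best suited to resistance that acts early and against each colony separately.

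At one spore per square millimetre, spores land about a millimetre apart and only some establish, so few of the hundreds of epidermal cells in that area are initially invaded. A response that builds with the amount of infected tissue may barely be triggered. Day five is also near the start of sporulation, so the first stalks could form while the tissue beneath is still healthy. The same mutant could lose that tissue under heavier or longer infection and release far fewer spores overall. Alternatively, the patches could be damage that gives no protection, and this assay could return the same count in both cases.

There is therefore a substantial risk that a usefully resistant mutant will show stalk counts close to those of Col-0, although this is uncertain because the timing and dose dependence of the patches are unknown. A clear reduction would support keeping it, but similar counts would not justify dropping it. The deciding assay should include heavily inoculated plants of both genotypes, with spore yield per leaf area measured at about eight to ten days, after the patches have developed.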